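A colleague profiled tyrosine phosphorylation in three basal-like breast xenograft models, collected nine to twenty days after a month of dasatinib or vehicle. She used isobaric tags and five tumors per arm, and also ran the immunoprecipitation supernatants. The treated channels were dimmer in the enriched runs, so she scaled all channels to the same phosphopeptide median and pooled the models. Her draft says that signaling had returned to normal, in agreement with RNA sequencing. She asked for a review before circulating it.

The dim channels may be the finding. Treating them as a loading error assumes that signaling recovers when dasatinib leaves the blood. After a course lasting weeks, however, Src family kinases, their substrates and other targets can remain less phosphorylated for another one to three weeks. She should reanalyze with that expectation before treating any more mice.

First, she should verify that every tumor was frozen promptly, as ischemia distorts these sites, and tabulate sizes and collection days. Her preparation is suitable provided that the tagged peptides went through phosphotyrosine antibodies followed by metal affinity.

Second, she should undo the scaling and divide each channel by its median in the supernatant run. That reflects how much material was loaded, whereas the phosphopeptide median also falls when many sites are inhibited.

Third, she should calculate log2(treated intensity / mean vehicle intensity) site by site within each model, because pooling lets baseline differences swamp treatment. She can then test across models, adjust by Benjamini–Hochberg, and verify the sign in each.

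Fourth, she should look for a joint decline in Src family kinases, tensin, annexin, CDCP1, delta-catenin and protein kinase C delta, and run kinase enrichment on the proteins whose phosphorylation dropped.

Fifth, she should challenge the result. DDR1 and ephrin receptors ought to decline as well, and an unrelated treatment ought to leave another pattern. Smaller tumors, lower protein abundance and differing immune content each need checking.

The RNA data do not support her claim of recovery, since reduced phosphorylation can occur with no expression change common to the models. Regrowth would not support it either.

Her revision should report the magnitude and timing she actually observes, because persistence has been little studied. It should leave the cause open until someone measures tumor drug concentrations over a series of collection times.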